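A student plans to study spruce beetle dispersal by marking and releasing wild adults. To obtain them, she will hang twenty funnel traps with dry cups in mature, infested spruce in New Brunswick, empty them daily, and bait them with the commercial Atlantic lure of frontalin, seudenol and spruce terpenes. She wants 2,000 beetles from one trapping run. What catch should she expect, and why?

Model answer: The supply of animals rests on a manufactured copy of a mating and gathering signal, chosen by the region on its label. Populations of one species can differ in what they emit, and a copy that misses the local version may draw few of them, however abundant they are.

Here the copy is built around frontalin, whereas eastern pheromone production is better reflected by MCOL with seudenol. Probably because of this mismatch, the Atlantic lure yields only about 25 beetles per trap or fewer in New Brunswick. She should expect around 500 at best, and might wrongly blame a thin population while losing her release season.

She should bait with MCOL, seudenol and spruce terpenes, leaving frontalin out. That blend catches roughly four to eleven times as many, which brings her target within reach, although the evidence is limited and spare traps would be prudent. Simply swapping the Atlantic lure's seudenol for MCOL, while keeping frontalin, does not give the same gain. A few blocks containing both the local blend and the commercial lure, with identical terpenes, would show how large the advantage is in her stand.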